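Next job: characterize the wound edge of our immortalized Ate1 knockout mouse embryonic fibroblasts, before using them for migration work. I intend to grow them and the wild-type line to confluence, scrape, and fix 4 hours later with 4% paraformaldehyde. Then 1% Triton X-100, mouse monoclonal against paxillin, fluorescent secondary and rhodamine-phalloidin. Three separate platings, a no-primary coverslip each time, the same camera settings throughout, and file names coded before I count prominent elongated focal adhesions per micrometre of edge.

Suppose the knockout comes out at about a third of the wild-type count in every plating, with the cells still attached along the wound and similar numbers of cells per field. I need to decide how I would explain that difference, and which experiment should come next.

Let's follow paxillin from the cell to the count. It starts in the cytoplasm, gathers at small integrin contacts, and becomes a prominent streak when a contact matures under actomyosin tension. We then crosslink it, permeabilize, stain and score only the large, elongated structures. Could we lose it along the way? Although 1% Triton is fairly strong, it comes after fixation, and adhesion-bound paxillin should stay put. Extraction would have to remove much more from the knockout to create a threefold gap, which is unlikely. Similar cell numbers and attached edges also argue against losing the cells themselves.

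What we do leave behind is paxillin in small or dim contacts. A third of the count could therefore mean fewer adhesions, poorer maturation or less paxillin in each. That matters for the mechanism, but the edge phenotype is real in each case. We can check adhesion sizes and actin organization in the existing images, and add a vinculin stain to see whether the structures or just their paxillin are missing.

The larger uncertainty is at the source. Three platings show that these two lines differ reproducibly, but separately immortalized lines can differ considerably in spreading, contractility and matrix deposition regardless of genotype. Ate1 loss is a plausible cause, given its links to the actin cytoskeleton, but the comparison alone cannot assign it.

We would report that the knockout line has about two-thirds fewer prominent paxillin-positive adhesions per micrometre of edge at 4 hours, most likely reflecting impaired adhesion formation or maturation. Next, we should re-express Ate1 in that line and repeat the assay alongside empty-vector knockouts and wild type. Recovery would tie the defect to Ate1. Comparing the lines on fibronectin-coated coverslips would then help distinguish inadequate matrix supply from a defect in the cells' own adhesion machinery.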